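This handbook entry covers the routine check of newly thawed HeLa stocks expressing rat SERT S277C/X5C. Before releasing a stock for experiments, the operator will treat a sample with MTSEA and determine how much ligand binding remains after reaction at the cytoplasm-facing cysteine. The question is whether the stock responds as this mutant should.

1. Apply MTSEA, up to 5 mM, with 25 μg/mL digitonin for five minutes at 22 °C. Using 10–15 μg/mL leaves transporter unmodified and about half the binding intact, making good stocks look faulty.
2. Wash and measure membrane ASP+ binding, because the detergent nearly eliminates uptake.
3. Subtract fluoxetine background and normalize to digitonin-only wells to isolate MTSEA's effect.
4. Include X5C to check specificity. Its inhibition should be a few hundred times slower.
5. Expect complete inhibition of the mutant. If binding persists, recheck permeabilization before rejecting the stock.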